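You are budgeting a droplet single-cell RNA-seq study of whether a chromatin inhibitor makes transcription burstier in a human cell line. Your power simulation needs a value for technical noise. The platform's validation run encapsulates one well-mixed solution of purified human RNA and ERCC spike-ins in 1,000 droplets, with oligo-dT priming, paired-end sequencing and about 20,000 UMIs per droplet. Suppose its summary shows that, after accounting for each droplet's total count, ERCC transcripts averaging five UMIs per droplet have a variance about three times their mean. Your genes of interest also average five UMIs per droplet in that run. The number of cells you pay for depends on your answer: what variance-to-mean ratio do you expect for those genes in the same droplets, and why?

Every droplet samples the same solution, so there is no biological variation here. Molecules arrive at random, and capturing a random fraction of them still gives Poisson counts. At a mean of five, that contributes a variance of five. The spike-ins show fifteen, leaving ten to explain, equivalent to fluctuations in recovery of about 60%.

Would human transcripts share that excess? Droplet volume and overall reaction efficiency vary, but adjusting for total counts largely removes both. A total of 20,000 has a counting error below one percent, so the adjustment adds almost nothing. Even a remaining 10% fluctuation in a gene's recovery would raise its ratio only to 1.05.

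Amplification is uneven, but UMIs collapse the duplicates. Errors in those tags could inflate variance for both kinds of RNA, yet tripling it would require molecules to be counted two or three times on average. That would be a gross processing failure, and is unlikely in a validation run. Poor mixing is excluded by the setup.

The two kinds of RNA do differ where capture begins. ERCC transcripts have poly(A) tails of only about two dozen bases, whereas human tails are typically several times longer. Oligo-dT priming of short tails could be more sensitive to differences in primer supply or conditions among droplets. Assuming human RNA dominates the totals, normalisation corrects for human capture efficiency and leaves any variation peculiar to spike-ins behind. This mechanism is only a candidate, but it shows why matching average counts does not guarantee matching noise.

Borrowing the value of three is also costly, since it could inflate your cell budget severalfold and later cause real bursting to be subtracted as technical noise.

I would expect a ratio close to one for your genes, and would enter about 1.1 in the simulation, although results differ between labs on whether endogenous genes are closer to Poisson than spike-ins. Before paying, calculate the same adjusted ratio for human genes near five UMIs in the existing validation counts, which requires no new experiment. I am fairly confident of the forecast, though less sure why the spike-ins are noisier.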